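Does a cell that starts a response necessarily finish it? B cells given the cytokine IL-13 quickly phosphorylate the protein STAT6. Some donors express much of a shortened receptor that permits this signal but suppresses later outputs, such as the surface protein CD23. Measuring a prerequisite can thus exaggerate the outcome.

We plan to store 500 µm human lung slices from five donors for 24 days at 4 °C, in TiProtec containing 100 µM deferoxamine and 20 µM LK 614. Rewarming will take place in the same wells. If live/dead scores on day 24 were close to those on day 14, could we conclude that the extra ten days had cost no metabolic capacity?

Again the measurement concerns a prerequisite, which can hold steady while what follows it declines.

| Role | B cells | Lung slices |
|---|---|---|
| Prerequisite | STAT6 signal | Intact membranes |
| Outcome wanted | CD23 induction | Metabolism after rewarming |
| Likely error | Donor overrated | Shelf life overrated |

The conclusion would be unsupported, and we could end up using depleted tissue.

**What must be learned separately:** These two iron chelators have little effect on slice metabolism at day 14, but lower it about twofold at day 21 and fivefold at day 28, relative to storage without them. Staining misses this, and the mechanism is unproven.

**What to do:** Omit both for a 24-day hold. Compare formulations within donors at that duration, rewarming for three hours before triplicate Alamar Blue assays. Report retained activity as 100 × (stored − blank) / (fresh baseline − blank).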